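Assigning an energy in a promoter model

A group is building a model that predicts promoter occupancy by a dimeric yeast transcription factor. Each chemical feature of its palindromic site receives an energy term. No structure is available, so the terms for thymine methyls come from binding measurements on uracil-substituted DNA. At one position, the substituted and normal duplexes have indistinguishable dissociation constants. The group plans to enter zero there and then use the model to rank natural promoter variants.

A dissociation constant reflects the free energy of the whole complex in whatever shape it adopts. Let M be the methyl's contribution to the native complex, and let A be the energy recovered by rearranging after its removal. Then, approximately,

RT ln[Kd(U)/Kd(T)] = M − A.

A result of zero shows only that M and A are similar. Entering it as M could misassign the position's energy and distort the predictions. Separating the terms leads to the following procedure.

1. We need another pair that differs by the same methyl. Cytosine and 5-methylcytosine supply one, so prepare T:A, U:A, C:G and 5-methyl-C:G duplexes. Make them about 60 base pairs long for footprinting, and alter only one half-site.

2. Measure all four affinities in replicate, competing against the labeled reference if weak complexes fall apart in the gel.

3. Calculate the expression above and RT ln[Kd(C)/Kd(5-methyl-C)], with RT = 0.59 kcal/mol at 25 °C. Judge each against replicate error. Overlooking 1 kcal/mol means an error of about fivefold in affinity.

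4. Since A implies a structural change, look for one. Label one end of one strand and footprint the T, U and methylcytosine duplexes with DNase I, free and at saturation. Compare free lanes first to identify effects of the base itself. Differences arising only with protein indicate an altered complex, while protection of the untouched half-site confirms occupancy.

5. Assign the term. If methylcytosine rescues binding with a normal footprint, use the cytosine comparison as a working estimate of M. If the uracil footprint is altered, its Kd cannot isolate M. Zero is reasonable when neither pair differs, binding remains specific and the footprints match. If both cytosine duplexes lose specific binding, leave the term unresolved.

Compensation is an inference from very limited evidence, and DNase I misses some rearrangements. Methyls also affect DNA shape, so a positive M does not prove physical contact.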